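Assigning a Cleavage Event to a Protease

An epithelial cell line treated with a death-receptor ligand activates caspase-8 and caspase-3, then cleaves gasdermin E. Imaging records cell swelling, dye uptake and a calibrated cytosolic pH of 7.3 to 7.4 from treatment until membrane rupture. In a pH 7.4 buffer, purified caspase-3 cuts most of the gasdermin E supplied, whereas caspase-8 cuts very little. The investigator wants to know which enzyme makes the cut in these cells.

A purified reaction is informative when its conditions resemble those in the cell. The resemblance can fail when stressed or dying cells acidify. On limited evidence, caspase-8 cuts gasdermin E considerably better at pH 6.5 and may then bypass caspase-3, so acidified cells call for a pH series. Here, however, the cytosol stays at 7.3 to 7.4 throughout the period of cleavage. The existing buffer is appropriate, and an ordinary dose and time series is the right next step.

1. Prepare 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT, adjusted to pH 7.4 at 37 °C.

2. Incubate 2 µM gasdermin E with each caspase at 10, 30, 100 and 300 nM, sampling at 0, 30 and 120 minutes. Include a tube without enzyme to reveal contaminating proteases.

3. Test caspase-8 on a known substrate, such as Bid, to exclude an inactive preparation. Check that a caspase inhibitor and the D270A substrate mutation each eliminate the gasdermin fragment.

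4. Quantify the fraction cleaved, f, using reactions that have not reached completion. With substrate well below Km, estimate kcat/Km as −ln(1 − f)/(E × t), where E is the active enzyme concentration and t is time.

5. Deplete each caspase separately, apply the ligand, and blot for gasdermin E and active caspase-3. This step is needed because both enzymes cut at Asp270 and yield identical fragments.

Expect caspase-3 depletion to suppress cleavage. Caspase-8 depletion should suppress it too, because caspase-8 relays the receptor's signal to caspase-3, so that outcome would not demonstrate direct cutting. If the depletions behave this way, conclude that caspase-3 makes the cut and caspase-8 acts mainly upstream. Report that caspase-8 cleaves gasdermin E weakly at pH 7.4, and give the cellular pH alongside that statement.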